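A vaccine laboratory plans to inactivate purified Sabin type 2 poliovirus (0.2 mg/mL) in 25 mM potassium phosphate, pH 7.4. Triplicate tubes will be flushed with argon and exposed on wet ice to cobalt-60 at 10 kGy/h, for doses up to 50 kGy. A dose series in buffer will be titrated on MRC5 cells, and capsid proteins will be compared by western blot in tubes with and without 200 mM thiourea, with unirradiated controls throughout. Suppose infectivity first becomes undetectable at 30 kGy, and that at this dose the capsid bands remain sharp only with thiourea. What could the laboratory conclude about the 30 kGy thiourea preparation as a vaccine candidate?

The two results come from different tubes. Infectivity was measured after irradiation in buffer, whereas the sharp capsid bands came from irradiation in thiourea. Combining them requires that thiourea protect protein while leaving the killing rate unchanged.

In this dilute liquid sample, almost all the radiation energy is absorbed by water, producing hydroxyl radicals among other species. Argon removes oxygen but does not prevent their formation. Phosphate scavenges them poorly, so in buffer many reach the virus, damaging the capsid and contributing to RNA damage. Thiourea at 200 mM intercepts them at roughly a billion per second, probably hundreds of times faster than 0.2 mg/mL virus does. Most of the damage therefore goes into thiourea instead.

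That diversion spares infectivity as well as bands. Capsid damage that would have blocked receptor binding or uncoating is reduced, and so is radical attack on the genome. Direct ionisation of the RNA continues, but it is only part of the killing seen in buffer. Since 30 kGy is merely the first dose with undetectable infectivity, there is no demonstrated margin. As a rough illustration, if buffer gives a ten-log reduction, even a 20% slower rate leaves a hundred times more survivors. The visible protection of the capsid makes a substantial shift likely.

The blot also leaves information behind. Denaturation erases the distinction between native D-antigen and poorly protective altered particles, so sharp bands show only that the polypeptide chains remain largely intact.

The laboratory can conclude that thiourea limits capsid protein damage, but not that this preparation is inactivated or immunogenic. It probably still contains infectious virus and should remain under poliovirus containment. It needs its own inactivation curve in thiourea, with the additive removed before titration and virus recovery checked, followed by large-volume testing with blind passages. D-antigen and neutralising responses should then be assessed at a dose with a validated safety margin, which may exceed 50 kGy.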